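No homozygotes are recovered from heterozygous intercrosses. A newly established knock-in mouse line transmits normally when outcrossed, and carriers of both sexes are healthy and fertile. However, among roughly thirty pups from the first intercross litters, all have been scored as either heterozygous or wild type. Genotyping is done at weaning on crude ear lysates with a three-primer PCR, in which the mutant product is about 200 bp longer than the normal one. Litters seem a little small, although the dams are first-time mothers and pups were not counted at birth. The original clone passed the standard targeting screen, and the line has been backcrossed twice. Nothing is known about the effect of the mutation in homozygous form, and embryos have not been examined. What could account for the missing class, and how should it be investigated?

The best bet is that homozygotes die before weaning, but check the genotyping first because it takes only days. Chance is unlikely, as the probability of no homozygotes among 30 pups is about 1 in 5,000.

- The mutation may be recessive lethal, either in utero or just after birth, when dead pups are quickly eaten. A retained selection cassette or disturbed splicing can also turn an intended subtle allele into a null. Check the transcript in heterozygotes and remove any cassette.
- Homozygotes may be scored as heterozygotes. A normal band can come from contamination, a related sequence, or a tandem duplication that left a normal copy beside the mutant one during targeting. A duplication extending beyond the probed fragments can pass the standard screen, though how often this happens is unclear. Poor amplification of the longer product would mainly make heterozygotes look wild type, so it explains this result less well.
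- A linked lethal mutation from the original clone could easily survive two backcrosses. Consider this if the phenotype makes little sense for the gene.

Retype the parents and pups on purified DNA with separate reactions for each allele and a water control. A duplication would still give both products, so also measure wild-type and mutant copy number by qPCR or ddPCR. A clean heterozygous parent has one of each, whereas two normal copies and one mutant suggest a duplication, which genome sequencing can map. Any pup with twice its parents' mutant dosage shows that homozygotes survive, even if it has a normal band. Thirty pups are too few to distinguish the 2:1 ratio of carriers to wild types expected from lethality from the 3:1 expected from misscoring.

If the genotypes and dosage hold, set up timed matings and examine three or four litters at about E12.5, counting resorptions and genotyping yolk sacs free of maternal tissue. If homozygotes are present and normal, move to E18.5 and watch births closely, collecting any dead pups. If they are absent and resorptions are common, try E8.5 to E9.5. With no excess resorptions, genotype E3.5 blastocysts. Aim for about 30 embryos at the decisive stage.

To pin the lethality on the gene, cross to an independent line or a known null allele. Failure to complement implicates your locus, while further backcrossing may separate a linked mutation.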